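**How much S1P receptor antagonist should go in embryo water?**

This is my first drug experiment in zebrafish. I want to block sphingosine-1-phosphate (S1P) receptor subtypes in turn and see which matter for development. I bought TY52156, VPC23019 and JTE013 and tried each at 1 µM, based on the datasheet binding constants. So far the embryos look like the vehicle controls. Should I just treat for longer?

**Best answer**

Usual working concentrations are 50 to 100 times higher, but the larger problem is that datasheets give mammalian targets. In zebrafish, expect the following:

- TY52156, sold for S1PR3, acts selectively on S1pr1 at 100 µM.
- VPC23019, sold for S1PR1 and S1PR3, seems to block S1pr1, S1pr2, S1pr3a and S1pr5a at 50 µM.
- JTE013, sold for S1PR2, resembles vehicle against S1pr2 overexpression at 50 µM, although other timings or readouts might reveal activity.

Binding measurements have not established these assignments, so choose by seeing which receptor's overexpression each drug can undo. Give one-cell embryos a single receptor mRNA apiece, beginning at 20 pg for s1pr2, 150–300 pg for s1pr1, and 300 pg for s1pr3a or s1pr5a. Once the phenotypes are reliable, pair every receptor with every drug and with vehicle from 5.5 to 24 hours post fertilization. You want a treatment that lowers the percentage of affected embryos for your intended receptor only.

Lower doses may work, but don't assume they bring back the advertised selectivity. Back up your eventual finding genetically, for example with transient CRISPR knockout.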